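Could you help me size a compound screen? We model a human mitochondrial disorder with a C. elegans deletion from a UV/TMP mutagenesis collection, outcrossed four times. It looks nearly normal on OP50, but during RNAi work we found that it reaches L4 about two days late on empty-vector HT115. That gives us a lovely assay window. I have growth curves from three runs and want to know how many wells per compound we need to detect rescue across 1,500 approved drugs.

The well count depends on that window, so first confirm that it belongs to your disease gene. A background copper importer mutation in RB2355 gives a similar picture, with nearly normal growth on OP50 and severe delay on HT115 alone. That is only one stock, but a similar passenger would have you finding drugs for the wrong defect.

1. Make an independent CRISPR null in your wild type, and derive several freshly outcrossed deletion lines. Outcrossing alone often retains linked mutations.
2. Time these and wild type to mid-L4 on OP50 and pure HT115, using three replicates of over 50 animals and allowing at least five days. Start from bleached eggs, since even 1% OP50 can mask the defect.
3. If both alleles are delayed and the disease gene rescues them, keep the assay.
4. If the new null grows normally, abandon this window and seek a phenotype shared by both alleles. Rescue of the old line by 10 µM copper chloride would suggest copper deficiency.
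5. Calculate replication from the validated line's effect size and well-to-well variance, and confirm drug hits in both alleles.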